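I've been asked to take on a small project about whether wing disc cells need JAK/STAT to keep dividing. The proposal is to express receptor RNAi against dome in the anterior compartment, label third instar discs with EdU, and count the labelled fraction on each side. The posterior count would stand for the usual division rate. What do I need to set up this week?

I need another cross, because that posterior won't represent usual conditions. Anterior knockdown removes the pathway's brake on Unpaired expression, and the extra ligand raises posterior signalling enough to make ectopic wing. I can't assume division there is unaffected.

I'll raise driver-only larvae alongside and divide each compartment's EdU fraction by its counterpart in those discs. To inhibit without the ectopic tissue, I'll use ci-gal4 with truncated Dome, UAS-domeΔCYT, at 25 °C. It's considered milder, so I'll verify an anterior drop in 10xSTAT-GFP. I'll set up both crosses together.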